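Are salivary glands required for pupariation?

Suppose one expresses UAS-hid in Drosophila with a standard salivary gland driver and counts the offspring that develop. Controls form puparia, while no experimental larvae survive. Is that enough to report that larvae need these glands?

Such counts reflect cell death everywhere the driver is active, whatever its catalogue label says. AB1, C147, T155 and 34B all leave no survivors with hid, probably through damage outside the glands, so your conclusion doesn't follow.

Repeat with GawB-derived hsp70-Gal4, whose gland expression needs no heat shock. Rear at 25°C, staying under 30°C to prevent general induction, and feed fresh, moist yeast paste. Glandless larvae can then pupariate. How many do so is not established, so count them yourself and confirm ablation with nuclear GFP against controls lacking hid.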